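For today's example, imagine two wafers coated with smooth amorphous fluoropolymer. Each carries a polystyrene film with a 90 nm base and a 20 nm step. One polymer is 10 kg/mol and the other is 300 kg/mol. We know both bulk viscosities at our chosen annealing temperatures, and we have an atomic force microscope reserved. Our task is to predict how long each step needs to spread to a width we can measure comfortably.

Most of you would start with the no-slip equation, perhaps adding 30 nm of slip because you have heard that slow levelling suppresses it. That allowance suits our short chains. For the long ones, it is ten times too small.

On this coating, the slip length b rises with chain length and plateaus near 300–350 nm above roughly 100 kg/mol. Remember where that scale comes from: monomer size times the number of monomers between entanglements. Specifically, b* = aNe/n, and the matched values a = 0.3 nm, Ne = 517 and n = 0.45 give 345 nm. Here n counts adsorbed chains per chain cross-section, although that adsorption is inferred and has not been seen directly.

Now divide each no-slip time by 1 + 3b/h₀. Base plus half the step gives h₀ = 100 nm, so the short chains level about twice as fast, and the long chains about eleven times as fast. Suppressed slip still carries most of their flow.

Because b exceeds the thickness, treat that estimate as approximate. Check it against an identical film annealed alongside on bare silicon, and recalibrate for other coatings or faster flows.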